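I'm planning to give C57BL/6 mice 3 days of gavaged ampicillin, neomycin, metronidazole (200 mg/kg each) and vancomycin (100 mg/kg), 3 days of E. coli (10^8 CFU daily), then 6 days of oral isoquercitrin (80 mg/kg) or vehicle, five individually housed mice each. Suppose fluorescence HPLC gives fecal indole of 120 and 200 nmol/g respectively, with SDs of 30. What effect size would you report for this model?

The comparison is between two groups given the same antibiotics and inoculum, differing only in isoquercitrin or vehicle. Individual housing makes each mouse an independent unit, so five per group is the correct sample size.

One concern is that three days of antibiotics may leave resident bacteria that resist E. coli colonization or make indole themselves. Some survival and regrowth over the next nine days is likely. However, this cocktail at these doses usually lowers bacterial load sharply within days, and three doses of 10^8 CFU favour establishment in the vacated niche. Both groups also share the same pretreatment. To create the observed difference, residual flora would have to differ systematically between groups by 80 nmol/g of indole independently of treatment, and nothing suggests that. Ordinary variation in recovery is already included in the SDs. Residents therefore limit attribution of the effect specifically to E. coli, but do not undermine the treatment comparison.

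The difference in means is 120 minus 200, or −80 nmol/g. With a pooled SD of 30, its standard error is 30 × √(2/5), or about 19 nmol/g. On eight degrees of freedom, the 95% margin is 2.31 × 19, or about 44 nmol/g, and t is 4.2. Cohen's d is 80/30, or 2.7, which becomes a Hedges' g of about 2.4 after correction for the small sample.

The result to report is that isoquercitrin lowered fecal indole by 80 nmol/g (95% CI 36 to 124; p ≈ 0.003), a 40% reduction relative to vehicle, in antibiotic-pretreated mice gavaged with E. coli. The absolute and percentage reductions should lead, with Hedges' g of about 2.4 as a secondary figure, since standardized effects are imprecise with five animals per group.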